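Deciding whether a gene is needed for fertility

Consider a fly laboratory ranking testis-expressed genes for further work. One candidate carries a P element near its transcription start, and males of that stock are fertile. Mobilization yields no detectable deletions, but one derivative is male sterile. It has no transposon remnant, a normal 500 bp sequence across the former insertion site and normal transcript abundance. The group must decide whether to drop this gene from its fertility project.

A hasty report would assign the sterility to an unrelated mutation and might discard the group's only useful allele. Excision chromosomes can carry indels of just a few bases 1–2 kb from an intact insertion site. Such changes escape a short read, leave gel bands apparently unchanged and can disable a transcript without reducing its abundance. Few have been documented, so their frequency is uncertain and each line must be examined directly.

The decisive step is wider sequencing against the parental chromosome. Using homozygous males, tile the promoter, the complete transcription unit and at least 2 kb of each flank with overlapping PCR products. Sequence every product from the sterile line, the insertion stock and the background strain. Retain any change unique to the mutant, coding or otherwise, and verify it in a separate amplification.

Next, place the chromosome over a spanning deficiency. Sterile males implicate the region, whereas fertile males support a cause elsewhere. Transgenic rescue confirms the gene, although it does not prove a particular indel responsible. Meanwhile, the gene should remain in the project.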